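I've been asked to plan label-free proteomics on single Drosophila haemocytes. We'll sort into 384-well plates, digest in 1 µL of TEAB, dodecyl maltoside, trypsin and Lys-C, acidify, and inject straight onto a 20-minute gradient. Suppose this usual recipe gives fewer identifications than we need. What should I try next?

I could lengthen the gradient, but first I should ask what such a short recipe leaves uncontrolled. Nothing in it holds reactive side chains in one state. When a molecule can exist in several forms and the software looks for only one, it can reach the detector and still go uncounted.

Cysteine is my candidate. It probably stays in disulfides or oxidises during digestion, and better separation wouldn't repair that. I'd be blaming small cells for a loss that was partly chemical.

Reduction and alkylation tend to get dropped together, but I can have the first alone. My peptides go directly from digestion into acid, which suppresses reoxidation. So I'll try fresh dithiothreitol (DTT) in the master mix, at no cost in pipetting. With human cells this can give nearly a fifth more precursors, though labs' experiences are mixed and fly cells may differ.

I'll put size-matched haemocytes on one plate with 0, 0.5, 1 and 2 mM DTT, digest for two hours at 50 °C, bring them promptly to about pH 2, and keep them cold. Injections will be randomised. I'll search with cysteine unmodified and match-between-runs off, so that borrowed identifications can't blur the comparison. If DTT helps, I'll take the lowest dose at which cysteine precursors level off without fewer total identifications or more missed cleavages.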